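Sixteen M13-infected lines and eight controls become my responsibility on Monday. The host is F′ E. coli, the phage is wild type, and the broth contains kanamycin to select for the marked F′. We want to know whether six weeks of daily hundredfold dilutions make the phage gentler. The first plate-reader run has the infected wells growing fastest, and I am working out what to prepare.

I need there to be phage left in week six. Kanamycin only holds the plasmid, and M13 can drop out of most lines despite that early advantage, probably through imperfect inheritance. The reader could go on showing fast growth afterward.

So I need daily overnights of uninfected ancestor, each started from the freezer in our broth, to provide new hosts. All twenty-four wells will receive 2 µl of a 1:100 dilution of it, plus 2 µl of their previous culture and 196 µl of broth. With matching densities, that makes about 1% of the cells ancestral; otherwise I will adjust the dilution. Using 50% would replace half my evolving hosts daily.

I also need filters and 0.7% overlays seeded with ancestor. Every fifth day and on the last, I will spot 2 µl of each filtrate, controls included. Blank spots call for phage PCR, since genomes can persist without producing infectious particles.

Finally, I will judge gentleness by infecting the ancestor too, because healthy evolved hosts could conceal a harmful phage.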